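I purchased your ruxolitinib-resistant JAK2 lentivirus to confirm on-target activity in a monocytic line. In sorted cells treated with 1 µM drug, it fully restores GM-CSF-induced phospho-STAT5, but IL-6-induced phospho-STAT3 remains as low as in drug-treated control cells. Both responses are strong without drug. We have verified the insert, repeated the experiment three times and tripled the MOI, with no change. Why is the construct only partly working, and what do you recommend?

The construct appears to be working properly. GM-CSF signals through JAK2, whereas IL-6 relies mainly on JAK1 to activate STAT3. Ruxolitinib inhibits both with similar potency, so endogenous JAK1 remains blocked at 1 µM however much resistant JAK2 you express. Your STAT5 rescue already confirms on-target activity at JAK2, and you can return to the original MOI.

To do the same for IL-6, use a ruxolitinib-resistant JAK1, with wild-type JAK1 and empty vector as controls. Pretreat for an hour with 0, 0.1, 0.3 and 1 µM drug, then stimulate for 15 minutes with each cytokine. Resistant JAK1 should restore IL-6 signalling but leave GM-CSF blocked. Include unstimulated cells, because some resistance mutations also activate the kinase.

If that rescue is only partial, co-express both resistant kinases using different selection markers, since JAK2 can contribute as JAK1's partner. You may also need both for any phenotype that depends on several cytokines.

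For a quicker check without new virus, knock down JAK1 and JAK2 separately. Losing JAK1 should largely remove the IL-6 response, while losing JAK2 should mostly spare it. If your claim concerns only JAK2, you can use the data you have, with IL-6 as a useful control showing that the drug is still active in the transduced cells.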